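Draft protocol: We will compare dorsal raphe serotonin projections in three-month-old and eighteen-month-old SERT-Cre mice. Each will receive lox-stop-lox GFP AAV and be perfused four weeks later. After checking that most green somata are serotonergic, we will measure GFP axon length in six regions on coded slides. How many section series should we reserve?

Comments: Scorer bias is the obvious concern, but coding the slides covers it.

The number depends on treating an unactivated gene as silent. Genetic switches seldom close completely, and sensitive readouts expose the remainder. In yeast, a potent enzyme can stunt growth with its promoter repressed, probably because a little is still made.

Cre-dependent vectors likewise express in some non-serotonergic neurons. Despite convincing somata, these can supply 1–10% of labeled ascending axons, varying by animal, which would inflate your lengths and could blur an age difference. Reserve at least two series.

1. Stain the first for GFP to locate candidate fields.
2. Stain the second for GFP, SERT and serotonin, covering the raphe and all six regions.
3. Accept fields only where SERT or serotonin tracks the GFP fibers through confocal stacks.
4. Compare ages using colabeled length, listing unconfirmed length separately for each region and mouse.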